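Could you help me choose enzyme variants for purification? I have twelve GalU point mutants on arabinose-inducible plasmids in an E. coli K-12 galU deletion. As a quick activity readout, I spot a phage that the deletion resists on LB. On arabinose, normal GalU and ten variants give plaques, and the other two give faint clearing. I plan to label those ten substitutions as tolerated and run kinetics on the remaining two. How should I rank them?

First find out what no GalU at all looks like on arabinose. The sugar itself can restore infection in a sugar-metabolism mutant, in which case a dead enzyme would be labeled tolerant of its substitution. This is not established for your strain, but neither pathway logic nor a polysaccharide assay showing no recovery can exclude it.

Plate the deletion with empty vector alongside the wild-type strain, the normal GalU construct and every variant, with and without your usual arabinose dose. Use tenfold phage dilutions. Calculate efficiency of plating as the titer on each strain divided by the wild-type titer on that medium.

Look at the induced empty-vector lawn before ranking anything. If it is resistant, plaques on the variants can be attributed to their genes. If it is partly sensitive, count only gains above that baseline, which may erase your two faint positives. If it matches normal GalU, these plates say nothing about activity, so move the set to a native promoter or a non-sugar inducer. Choose proteins for kinetics after that.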